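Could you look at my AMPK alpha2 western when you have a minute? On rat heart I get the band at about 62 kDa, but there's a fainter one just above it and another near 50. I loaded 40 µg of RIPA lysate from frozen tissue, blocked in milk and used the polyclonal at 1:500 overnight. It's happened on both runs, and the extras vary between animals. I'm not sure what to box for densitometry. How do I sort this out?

Box only the main 62 kDa band for now, since that is the right size for AMPK alpha2. Use the same narrow box and local background subtraction in every lane, on an unsaturated exposure, and normalise to total protein.

My best bet for the extras is blood left in the hearts, which would explain the variation between animals. Albumin runs at about 66 kDa and is abundant enough to bind antibody nonspecifically, while rat IgG heavy chain runs at 50 kDa and can be picked up by your secondary. A secondary cross-adsorbed against rat should remove the IgG band, and perfusing or thoroughly rinsing future hearts in cold PBS reduces both.

Next most likely is off-target binding by the primary, encouraged by the generous load and concentration. Try 20 µg with the antibody at 1:1,000 and 1:2,000. Proteolysis could also produce the lower band, so pulverise the tissue frozen and put it straight into cold RIPA with fresh protease and phosphatase inhibitors. A phosphorylation shift is a less likely explanation for the upper one.

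The quickest test is to run your cleanest and worst samples beside about 0.1 µl of rat serum, in duplicate sets. Probe one half normally and the other with secondary only. Bands that appear without primary come from the secondary, and matching bands in the serum lane point to blood. If the 50 kDa band needs primary, is absent from serum and grows as the main band weakens, suspect degradation and remake those lysates before quantifying.

Use an 8% gel and run the 37 kDa marker near the bottom, so the upper band separates enough to exclude. If it remains unexplained, treat some inhibitor-free lysate with lambda phosphatase, and include it in your total only if it collapses into the main band. Failing that, switch to a knockout-validated, alpha2-specific antibody, which also rules out alpha1 running at almost the same height.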